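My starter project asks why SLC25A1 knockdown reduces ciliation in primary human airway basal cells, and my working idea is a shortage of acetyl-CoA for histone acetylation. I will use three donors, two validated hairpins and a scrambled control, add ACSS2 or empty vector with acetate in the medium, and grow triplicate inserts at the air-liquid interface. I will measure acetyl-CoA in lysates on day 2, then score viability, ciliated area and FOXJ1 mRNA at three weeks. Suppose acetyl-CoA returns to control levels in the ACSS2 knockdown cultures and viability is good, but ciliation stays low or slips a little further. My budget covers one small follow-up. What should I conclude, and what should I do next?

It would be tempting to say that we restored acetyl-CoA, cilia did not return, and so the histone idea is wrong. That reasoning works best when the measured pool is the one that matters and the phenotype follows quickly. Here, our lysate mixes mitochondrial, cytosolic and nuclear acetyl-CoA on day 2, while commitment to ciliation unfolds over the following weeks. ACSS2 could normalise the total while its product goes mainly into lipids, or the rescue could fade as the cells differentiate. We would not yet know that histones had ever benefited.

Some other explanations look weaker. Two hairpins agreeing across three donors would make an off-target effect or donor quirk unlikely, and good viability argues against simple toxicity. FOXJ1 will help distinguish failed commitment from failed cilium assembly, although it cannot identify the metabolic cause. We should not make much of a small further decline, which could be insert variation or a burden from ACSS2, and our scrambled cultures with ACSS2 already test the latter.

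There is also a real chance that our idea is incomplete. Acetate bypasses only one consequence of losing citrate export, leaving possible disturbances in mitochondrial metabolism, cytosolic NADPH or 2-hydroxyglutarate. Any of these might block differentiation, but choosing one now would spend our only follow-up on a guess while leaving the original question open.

Which experiment would test that question without assuming that all acetyl-CoA is interchangeable? Our model runs from exported citrate through ACLY to histones, and the acetate rescue skips both the citrate and the enzyme. Should ciliary genes depend on acetyl-CoA made locally by ACLY, ACSS2 could refill the cell, and even restore bulk histone acetylation, without helping them. We have no direct evidence of separate pools, but we cannot reject the hypothesis while that possibility stands.

The conclusion is therefore limited to acetate and ACSS2 failing to substitute under these conditions. We will spend the money on the next step of the native pathway, knocking down ACLY with two hairpins in the same donors and confirming loss of the protein. At three weeks we will compare viability, ciliated area and FOXJ1 with scrambled cultures. If healthy cells lose cilia as they do without SLC25A1, acetyl-CoA made from citrate remains our leading explanation. If they ciliate normally, the carrier's other roles become more attractive.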